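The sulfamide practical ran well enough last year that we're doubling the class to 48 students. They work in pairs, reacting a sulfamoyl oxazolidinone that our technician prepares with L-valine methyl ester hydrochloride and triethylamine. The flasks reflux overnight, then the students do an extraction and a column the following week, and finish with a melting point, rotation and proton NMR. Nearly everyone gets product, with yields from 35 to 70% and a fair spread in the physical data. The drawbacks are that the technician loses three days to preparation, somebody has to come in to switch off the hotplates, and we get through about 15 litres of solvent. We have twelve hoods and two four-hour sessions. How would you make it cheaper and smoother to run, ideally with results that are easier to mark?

I'd halve the scale, replace the column with a crystallisation and try to drop the overnight reflux. You currently use over a litre of solvent per pair, probably mostly on columns, which are also a likely source of the scatter. So is the reflux, since long heating with triethylamine may partly racemise the valine. Check crude product by chiral HPLC or, if both partners are chiral, for doubled NMR signals. Have someone trial the new version two or three times first, as it depends on your product crystallising reliably.

Include the sulfamoyl chloride route in that trial, as it avoids hot base. For an amino ester partner, the technician heats its hydrochloride in acetonitrile with 3.3 equivalents of sulfuryl chloride at 60 °C for 24 hours, without base and trapping the acidic gases. Students combine the fresh crude chloride with 1.1 equivalents of the valine salt in ice-cold dichloromethane, add about 2.1 of triethylamine last and stir for 30 minutes at room temperature. Check its stereochemistry too.

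Aim for about 200 to 300 mg of product per pair. In the trial, wash the extract with dilute acid, then several times with water to remove any oxazolidinone by-product, and try ethyl acetate and heptane for crystallisation. Keep seed crystals for the class. If it oils, use a short plug of about 5 g of silica with a fixed eluent volume, though that is unlikely to remove a diastereomer. Either should bring the whole class to around 5 litres.

Put two pairs in each hood. If you keep the reflux, minimise the base and have them share a heating block with air condensers. Use hotplates with built-in timers, or suitably rated plug-in timers, with an independent temperature cutout and approval for unattended running. Nobody then needs to come in. It is also worth testing whether a more concentrated reaction finishes in three hours, which would let students extract at the start of week two without any overnight heating. Otherwise keep the same timetable, using spare time in week one to practise melting points and interpret a specimen spectrum.

At half scale, the technician needs no more reagent than last year. Make it in one batch with 20% spare and, for the oxazolidinone, store a sample cold and dry to see whether a batch could cover two years. Get a quote for outsourcing it too. Dispensing the triethylamine as a stock solution saves queues and errors.

For marking, have everyone dry to constant weight, since residual solvent distorts yield, melting point and rotation alike. Drying may mean collecting final data after the session. Fix the rotation solvent and concentration, pooling samples if necessary, and set tolerance bands from the trial. Give most marks for purity and interpretation, without penalising isomers that the procedure creates, and keep reference material and spectra for pairs whose reaction fails.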